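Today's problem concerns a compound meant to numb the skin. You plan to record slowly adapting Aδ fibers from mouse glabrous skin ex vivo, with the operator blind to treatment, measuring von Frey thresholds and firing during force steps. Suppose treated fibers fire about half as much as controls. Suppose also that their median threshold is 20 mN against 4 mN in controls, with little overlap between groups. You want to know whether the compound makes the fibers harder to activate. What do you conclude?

Think about when filament thresholds get us into trouble. Firing goes down, the two medians come out the same, and somebody announces that threshold is untouched. Because filaments supply only certain forces, a tie can conceal a real difference, and failing to find a difference doesn't demonstrate equivalence. That claim calls for a continuous force ramp.

Now look at our numbers. The median goes from 4 to 20 mN, across several filaments, and the groups barely overlap. The filaments have resolved the change. Whatever might make them overlook some other effect, they haven't overlooked this one, so the ordinary analysis answers our question.

First, confirm the class of each unit from its conduction velocity, as you always would. For mouse Aδ fibers, that means 1.2 to 10 meters per second.

Second, tabulate each fiber's threshold as the weakest filament that meets your response criterion. Plot the individual values, and give the median and interquartile range for each group.

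Third, compare the groups with an analysis suited to ordered data, such as a rank-based method, respecting which fibers came from which mouse. State the numbers of both fibers and animals.

Fourth, count the spikes during each force step, and plot the counts against force for treated and control fibers. Compare those curves, treating the steps as repeated measurements on each fiber. This tells you how much output is lost across the range you tested.

Finally, put the two findings into one sentence. With these readings, you would write that the compound makes slowly adapting Aδ fibers harder to activate, raising their median von Frey threshold fivefold, and roughly halves their firing to sustained force.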